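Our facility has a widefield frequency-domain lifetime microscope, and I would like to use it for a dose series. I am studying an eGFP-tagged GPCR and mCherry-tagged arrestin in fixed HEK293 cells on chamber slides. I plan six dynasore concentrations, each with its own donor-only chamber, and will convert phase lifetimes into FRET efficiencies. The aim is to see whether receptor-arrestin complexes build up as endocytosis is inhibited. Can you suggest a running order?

Start by measuring the light from dynasore alone. It fluoresces in green and red, and can persist through fixation, permeabilisation, borohydride and washing to spread through the mountant. Apparent eGFP lifetime can sink from about 2 ns to under 1 ns. Your camera collects that light too, so rising drug fluorescence could draw a convincing dose response. A donor chamber at each dose will not reliably cancel it, since the contamination depends on each cell's brightness.

1. At every dose, including vehicle, prepare cell-free, untransfected and donor-only chambers. Mount them and image both channels with the settings and delay you intend to use. Evidence on dose and wavelength is thin, so assume no concentration is safe.
2. Open the raw intensity images before thresholding or subtraction. Look for glow between cells and for donor-only lifetimes that fall with dose.
3. Calculate f as drug-dependent counts in untransfected cells divided by total counts in expressing cells. The intensity-weighted lifetime is roughly (1 − f)τcell + fτdrug. Phase lifetime gives short components more weight, so your bias may be larger. Require it to be well below the expected effect.
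4. If dynasore fails, use dominant-negative dynamin or another inhibitor that passes these tests. Accept extra washing or background correction only if it restores the vehicle donor-only lifetime. Where drug light dominates, report FRET as unmeasurable.
5. With a clean treatment, include donor-only chambers in each row and calculate E = 1 − τDA/τD from that row's lifetimes with and without acceptor.
6. If you have polarisers, excite eGFP with polarised light and record parallel and perpendicular acceptor emission. Calculate r = (Ipar − G·Iperp)/(Ipar + 2G·Iperp), where G corrects unequal detection. FRET lowers both r and lifetime, so rising r suggests an artefact. Use only its direction.
7. Verify that your GPCR really stays at the surface.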